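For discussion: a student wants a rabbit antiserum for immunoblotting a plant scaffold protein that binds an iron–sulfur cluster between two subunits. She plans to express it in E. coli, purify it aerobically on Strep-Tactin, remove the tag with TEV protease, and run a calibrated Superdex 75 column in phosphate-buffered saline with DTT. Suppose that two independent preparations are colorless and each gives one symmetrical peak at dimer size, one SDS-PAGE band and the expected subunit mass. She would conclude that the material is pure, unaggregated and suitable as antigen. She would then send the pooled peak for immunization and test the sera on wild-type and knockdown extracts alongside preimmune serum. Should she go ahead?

The lack of color deserves attention first. Routine aerobic purification suits proteins whose structure is indifferent to oxygen, whereas a scaffold holds a deliberately labile cluster. These preparations are probably mostly apoprotein, although a dilute holoprotein can also look colorless. That would matter for spectroscopy or cluster transfer assays. Here, however, the antibodies must recognize a reduced, SDS-denatured polypeptide on a membrane, which will have lost its cluster too. An intact cluster would also be unlikely to survive adjuvant and injection, so anaerobic purification would gain her little.

The dimer-sized peak might seem inconsistent with losing a bridging cluster. But the subunits may associate through protein contacts alone, or an elongated monomer may elute early. A disulfide between vacant cysteine ligands is possible, though less likely in DTT. Any of these would serve as antigen, and she is not claiming a cluster-bound dimer. Provided the peak lies within the column's resolving range, as the calibrated size implies, its symmetry and reproducibility argue against appreciable aggregation.

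Traces of TEV protease or E. coli proteins could escape detection and raise antibodies of their own. Affinity purification followed by gel filtration, with one band and the expected mass, makes this a small risk, particularly as she will be probing plant extracts. Cross-reaction with related plant scaffolds is more plausible, but further purification would not prevent it. Her planned tests address it: the correct band should weaken in the knockdown and be absent with preimmune serum. Phosphate-buffered saline is a suitable vehicle, and the usual low DTT concentration is unlikely to cause trouble.

I am fairly confident that none of these risks undermines her conclusion that the material is a suitable antigen. She should go ahead as planned.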